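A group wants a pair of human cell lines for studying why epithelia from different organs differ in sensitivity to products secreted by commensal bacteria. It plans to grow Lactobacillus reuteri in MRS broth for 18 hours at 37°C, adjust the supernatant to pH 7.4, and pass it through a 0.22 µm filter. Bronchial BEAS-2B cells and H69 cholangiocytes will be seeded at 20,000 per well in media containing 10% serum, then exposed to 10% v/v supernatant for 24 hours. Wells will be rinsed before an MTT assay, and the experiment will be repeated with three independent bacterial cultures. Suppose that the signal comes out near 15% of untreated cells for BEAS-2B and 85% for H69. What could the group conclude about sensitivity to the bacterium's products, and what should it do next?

The tempting reading is that bronchial cells are more sensitive to something L. reuteri secretes. First, though, consider what else could separate 15% from 85%.

Acidity and live bacteria are unlikely explanations, since the supernatant is neutralized and filtered. Rinsing largely removes substances that could reduce MTT directly and make H69 look protected. Normalizing each line to its own untreated wells accounts for different baseline signals, although MTT cannot distinguish death from slower growth or metabolism.

The broth is harder to dismiss. Treated wells receive 10% spent MRS, while untreated wells receive none. MRS contains acetate, ammonium citrate, Tween 80, manganese and concentrated digests, and this mixture could inhibit one line much more than the other. Neutralization and filtration leave those ingredients in place, and all three independent cultures would share them. The entire difference could therefore appear reproducibly without any bacterial product being involved.

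The result would show only that BEAS-2B loses more MTT signal than H69 in spent MRS under these conditions. It would not establish an organ difference either, because one line per organ confounds origin with donor and culture history.

Before adopting the pair, the group should repeat the comparison with untreated cells, spent supernatant and uninoculated MRS side by side in both lines. The uninoculated broth should come from the same batch and be incubated, adjusted, filtered and dosed identically. Both should be run as matched dilutions from 10% downward, since broth toxicity could conceal a real bacterial effect.

I think broth could well explain a substantial part of the gap, but cannot confidently predict how much. The pair is worth adopting only if the difference persists relative to the matched broth controls.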